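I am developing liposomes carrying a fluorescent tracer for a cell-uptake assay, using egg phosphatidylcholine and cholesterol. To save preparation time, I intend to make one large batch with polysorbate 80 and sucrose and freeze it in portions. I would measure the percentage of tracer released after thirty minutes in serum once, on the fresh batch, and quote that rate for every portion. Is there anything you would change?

Test-freeze a little first. In ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine/cholesterol, freeze-thaw roughly halves early release, polysorbate 20 mainly adds a burst, and bench experience shows polysorbate 80 agglomerating lipid despite sucrose. Your tracer and lipid may behave differently.

Try 0.05–0.1% polysorbate 20 with 4:1 sucrose to lipid by weight in liquid nitrogen, beside unfrozen and surfactant-free frozen controls. Look for deposits or clouding at thawing and thirty minutes later. From percentages free at zero and thirty minutes, obtain burst, R0, and rate, 100 × (R30 − R0)/(100 − R0). Quote the thawed values for your portions.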